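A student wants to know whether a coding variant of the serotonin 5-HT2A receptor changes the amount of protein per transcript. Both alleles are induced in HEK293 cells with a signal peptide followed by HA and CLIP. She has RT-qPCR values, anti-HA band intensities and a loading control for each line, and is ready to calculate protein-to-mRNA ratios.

1. Why might the usual ratio, HA signal over mRNA, mislead her? Anti-HA can miss the predominant mature, N-glycosylated receptor even after denaturation, making altered processing resemble altered abundance.

2. How should she find both forms? She should probe with anti-SNAP/CLIP, excluding bands present in parental cells. About 6 µM tunicamycin throughout induction replaces the mature band with a faster one. Since evidence is sparse, parallel anti-HA blots should test whether her constructs are affected.

3. What should she calculate? She should take background-subtracted anti-SNAP/CLIP signals, compute (mature + immature) / loading signal, and divide by normalized mRNA.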